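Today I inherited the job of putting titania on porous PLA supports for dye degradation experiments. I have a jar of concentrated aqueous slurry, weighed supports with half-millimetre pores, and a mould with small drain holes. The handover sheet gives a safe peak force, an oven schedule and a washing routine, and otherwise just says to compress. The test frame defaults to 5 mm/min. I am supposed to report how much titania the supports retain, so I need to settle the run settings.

The weight I measure will come from particles that get inside before heating fixes them. At 5 mm/min, water probably has time to drain away, stranding stiff paste outside those wide pores even though the force looks right. I will therefore start at 150 mm/min and run straight to the safe force, checking overshoot on a spare. The evidence is thin and concerns calcium carbonate, so I will also try slower and faster strokes with identical force and heating, then settle where titania mass gain flattens out.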